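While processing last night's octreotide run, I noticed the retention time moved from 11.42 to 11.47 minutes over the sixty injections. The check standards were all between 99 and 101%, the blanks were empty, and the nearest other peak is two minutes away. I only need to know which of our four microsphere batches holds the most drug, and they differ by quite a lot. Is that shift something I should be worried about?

No, that shift is nothing to worry about. It is 0.05 minutes, or about 0.4%, over sixty injections, which is ordinary for an overnight run as the temperature or mobile phase composition changes slightly.

Your check standards show that quantitation held, the blanks show no carryover, and a peak two minutes away cannot be confused with octreotide over a three-second drift. There is no need to rerun or correct anything.

Go ahead and rank the four batches, comparing drug per milligram of microspheres so that differences in the amount weighed out are accounted for.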